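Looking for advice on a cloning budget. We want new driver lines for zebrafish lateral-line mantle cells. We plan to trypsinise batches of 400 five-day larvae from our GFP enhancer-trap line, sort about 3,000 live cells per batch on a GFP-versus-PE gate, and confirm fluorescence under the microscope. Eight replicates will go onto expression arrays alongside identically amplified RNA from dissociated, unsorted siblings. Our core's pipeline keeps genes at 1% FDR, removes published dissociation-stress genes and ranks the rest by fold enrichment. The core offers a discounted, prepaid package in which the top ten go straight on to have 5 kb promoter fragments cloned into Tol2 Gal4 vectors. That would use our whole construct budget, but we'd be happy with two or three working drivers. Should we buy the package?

Needing only two or three drivers from ten leaves room for 5 kb fragments that miss their enhancers, provided most of the ten really are mantle-cell genes. Amplification bias should largely cancel, and dissociation stress is covered by your reference and filter. Eight replicates handle noise, but a contaminant present in every sort would pass 1% FDR comfortably.

So what else could land in that gate? You recover 3,000 cells from 400 larvae, only 7.5 per larva, so even one or two wrong cells per fish would be a substantial share. The sorter detects green light, and five-day larvae contain autofluorescent cells, notably xanthophores. Plotting against PE should reject most of them, but at this rarity a small tail matters, and those cells could also glow under the microscope. Any other tissue where your enhancer trap is active would pass both checks too.

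Would modest contamination reach the top ten? It could, because fold enrichment over whole larvae rewards restriction to any rare cell type that the sort concentrates. A perfectly specific gene scores roughly its cell type's share of sorted RNA divided by its share of reference RNA. Markers of a rare contaminant can therefore outrank real mantle genes that are also expressed in skin, and they would arrive as a group. Nothing in the pipeline removes them, so your ten constructs could fail together. I can't say that your sort is contaminated, but the package spends everything before you could find out.

I'm fairly confident you should decline it and pay for constructs individually after the arrays. Run GFP-negative siblings through the same gate first to see how many events it admits without GFP, and clone only candidates that show mantle-cell expression by whole-mount in situ hybridisation.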